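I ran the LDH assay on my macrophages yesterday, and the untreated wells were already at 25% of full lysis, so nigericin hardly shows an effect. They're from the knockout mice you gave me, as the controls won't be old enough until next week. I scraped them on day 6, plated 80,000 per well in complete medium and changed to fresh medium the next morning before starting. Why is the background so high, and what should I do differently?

My best bet is LDH from the serum in your complete medium, since 10% FBS can give a background this large. The morning medium change should have removed most of what leaked after scraping. Read the same medium without cells: if it is nearly as high as your untreated wells, you have the answer. If you included that blank yesterday, subtract it from both the samples and the full lysis value and recalculate. Next time, stimulate in Opti-MEM or phenol red-free medium with 1% serum at most.

If the blank is low, the cells are probably still dying from scraping or a rough medium change. Lift them with cold PBS containing 2 to 5 mM EDTA for 10 minutes, ideally from non-treated Petri dishes, and aim for over 90% viability. Your density is reasonable for a 96-well plate. Keep M-CSF in overnight, and add warm medium down the wall without letting the wells dry. Propidium iodide staining of untreated wells will quickly show whether the death is real, and is a good fallback readout.

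The knockout could also matter, but you cannot tell without controls. Losing a survival gene can raise baseline death, while losing NLRP3, ASC, caspase-1 or gasdermin D should blunt the early nigericin response, so a small effect may be the correct result. Check which gene yours lack before treating that as a failure.

For the repeat, prime with 100 ng/mL LPS for 3 to 4 hours, then add 10 µM nigericin for 1 to 2 hours, as unprimed cells respond poorly. Run medium-only, untreated, LPS-only and full lysis wells in triplicate, all in the same medium and volume. Spin the plate before taking supernatant, pop any bubbles, and check that full lysis is within the reader's linear range, because saturation inflates every percentage.

You can test the medium today, then run both genotypes side by side once the controls are ready, each normalized to its own full lysis.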